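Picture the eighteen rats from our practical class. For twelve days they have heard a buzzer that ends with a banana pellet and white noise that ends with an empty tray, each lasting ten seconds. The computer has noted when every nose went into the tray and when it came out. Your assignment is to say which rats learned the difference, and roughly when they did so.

Score entries, time and latency, show me all three, and add a summary fitted to each individual rat. Why go to that trouble? One rat parks in the tray, another bobs in and out, and a third just gets there early. Duration credits only the first. And this week's bobber may be next week's parker, so duration can get the date of learning wrong too.

Open one spreadsheet per rat, with a row for every trial of either sound. Your columns are number of entries, percentage of the cue spent inside, and ten seconds minus latency. If nothing happened, enter zeros. Decide beforehand how to handle a nose already in the tray.

Convert each whole column to z-scores, never splitting by day or sound. Run principal components on those three columns. Multiply each z-score by its first component loading and add them up, making approach positive. Now plot daily averages for buzzer and noise.

That plot should resemble the rat's clearest raw measure. Do look, because the component can also pick up drift across days. Before you write "did not learn," every measure must say so.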